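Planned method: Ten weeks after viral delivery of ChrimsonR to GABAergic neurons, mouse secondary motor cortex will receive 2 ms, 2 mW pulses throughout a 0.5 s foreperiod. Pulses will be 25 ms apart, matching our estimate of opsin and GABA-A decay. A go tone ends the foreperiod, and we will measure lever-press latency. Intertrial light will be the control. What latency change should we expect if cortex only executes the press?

Comments: The timing of a whole circuit is being inferred from that of its components. Under driven inhibition, a network can recover much more slowly than those components, though why is unknown.

Presses may therefore be delayed, because cortex is still suppressed after the tone. That would mimic a role in preparation, and a clean intertrial control would not exclude it.

Your spacing gives 40 Hz, perhaps four times the need. ChrimsonR-driven inhibition can silence this cortex with pulses 100 ms apart, and faster trains can outlast their epoch. Data are few, so verify this.

1. Record awake mice at ten weeks, using 5, 10, 20 and 40 Hz.
2. Select the lowest rate giving nearly complete suppression.
3. Require recovery to be brief relative to normal press latency.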